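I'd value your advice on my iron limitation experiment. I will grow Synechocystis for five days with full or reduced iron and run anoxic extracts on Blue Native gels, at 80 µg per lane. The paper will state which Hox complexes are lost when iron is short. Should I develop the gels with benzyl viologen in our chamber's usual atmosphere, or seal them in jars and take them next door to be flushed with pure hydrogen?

Take the jars next door, and flush them at a safely vented station. Benzyl viologen in chamber gas confirms that Hox is active, but it misses a prominent form near 210 kDa, so you could overlook its loss or wrongly blame iron for its absence. For each culture, stain one piece with 1 mM methyl viologen and another with 1 mM benzyl viologen under 100% H2. Keep a benzyl viologen duplicate in the chamber, with identical extract, load and time, to test the gas. Judge losses from the jars.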